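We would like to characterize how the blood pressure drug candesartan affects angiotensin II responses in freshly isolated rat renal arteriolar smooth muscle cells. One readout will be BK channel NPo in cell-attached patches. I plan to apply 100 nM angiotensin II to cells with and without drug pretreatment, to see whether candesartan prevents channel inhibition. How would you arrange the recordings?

In these cells, angiotensin II reduces BK activity by about 90% when ionomycin has already made calcium high, but produces no detectable change when given alone. Your current design would leave candesartan with no visible response to block.

Why the difference? Probably resting channels have few openings to lose, while the agonist's own calcium signal pushes against the inhibition. It is also possible that ionomycin, which drives calcium beyond the agonist's peak, creates or strengthens the effect. You would run the same protocol under either explanation, though the second limits your claim to high calcium.

Bathe the cells in physiological saline with 1.8 mM calcium, with candesartan or its solvent present throughout. Take a baseline, add 1 µM ionomycin and record the elevated activity. Then add 100 nM angiotensin II, leaving ionomycin in. Within each pretreatment group, give some cells vehicle in place of agonist to measure spontaneous decline.

Score every patch as 1 − NPo(after addition)/NPo(ionomycin period). Judge candesartan by how much it reduces this inhibition at high calcium, relative to the matching vehicle controls.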